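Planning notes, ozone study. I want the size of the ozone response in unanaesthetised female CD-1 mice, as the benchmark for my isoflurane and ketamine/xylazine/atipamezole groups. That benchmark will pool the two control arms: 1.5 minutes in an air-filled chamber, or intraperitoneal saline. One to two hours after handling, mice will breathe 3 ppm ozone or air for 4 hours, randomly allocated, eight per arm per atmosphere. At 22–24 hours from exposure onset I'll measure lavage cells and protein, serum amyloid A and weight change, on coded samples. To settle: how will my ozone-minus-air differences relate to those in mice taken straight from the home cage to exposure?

The comparison depends on whether brief handling leaves anything that lasts into exposure. Stress could alter breathing, and hence inhaled dose, or suppress inflammation through corticosterone. As rough estimates, breathing settles within tens of minutes, while corticosterone peaks at 15–30 minutes and is largely back to baseline by one to two hours. Any remainder must compete with 240 minutes of 3 ppm ozone, itself a strong stressor that lowers ventilation and body temperature. Even a 20% change in ventilation lasting through the first half hour would shift the dose by only about 2.5%. Home-cage mice would also experience transfer to the exposure chamber.

The injection could separately affect weight or serum amyloid A. Roughly 0.2–0.3 mL of saline is about 1% of body weight and is absorbed and cleared well before sampling, whereas ozone is likely to cause a loss of several percent. A clean needle puncture should provoke little acute-phase response, and any additive effect appears in the air group too and subtracts out. To distort the difference, it would have to prime or nearly saturate the response, which is unlikely. The 90-second chamber stay is too brief to deplete oxygen meaningfully in an ordinary induction box.

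The pooled ozone-minus-air differences should therefore closely approximate those of mice taken straight from the home cage, with increased lavage neutrophils and protein, raised serum amyloid A and weight loss. Any handling effect is probably smaller than the experiment can resolve. Pooling to sixteen mice per atmosphere is reasonable, with control arm retained as a term in the analysis.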